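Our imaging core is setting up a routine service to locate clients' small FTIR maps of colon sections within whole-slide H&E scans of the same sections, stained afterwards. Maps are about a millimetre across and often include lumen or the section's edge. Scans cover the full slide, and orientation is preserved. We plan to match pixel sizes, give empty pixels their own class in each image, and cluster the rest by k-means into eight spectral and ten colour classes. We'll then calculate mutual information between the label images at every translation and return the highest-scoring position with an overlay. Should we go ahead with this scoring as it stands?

We need the true position to outscore every other position on the slide. We have the same section, matched pixels and preserved orientation, so searching translations is reasonable, and modest staining distortion should mostly broaden the peak. Eight classes against ten is fine, since mutual information needs no one-to-one pairing. Uniform blank glass is also harmless, because a window containing one label scores zero.

Now let's draw a map that is half tissue and half empty. Its outline alone supplies up to one bit, and we are assuming that this rewards the right location. But mutual information doesn't know that our two empty classes mean the same thing. If we slide the map to an opposite-facing edge, its tissue lies on glass and its empty region lies on tissue. Each still predicts the other, so this impossible placement can collect nearly the whole bit. Similar edges facing the correct way can collect it too.

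With perfect masks, the true position would earn that bit plus the information from internal structure, and should win. However, mucus can absorb infrared yet look empty in H&E, and staining can remove luminal debris or shift loose edges. If, for illustration, a tenth of the pixels in each half switch status, the outline's contribution falls to about 0.53 bits. A clean but wrong edge with three percent mismatch offers about 0.8. Internal structure has to make up the difference, and we can't count on that when colour clusters partly follow stain intensity and spectral clusters partly follow thickness or scattering. A whole colon section offers many competing edges, and our maps often contain one. An overlay would expose absurd matches, but would not recover the right position.

As it stands, then, the score is too vulnerable to false edge matches for a routine service. We should use the empty classes only to require that most FTIR tissue lands on H&E tissue, then rank the remaining positions by mutual information over pixels that are tissue in both images.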